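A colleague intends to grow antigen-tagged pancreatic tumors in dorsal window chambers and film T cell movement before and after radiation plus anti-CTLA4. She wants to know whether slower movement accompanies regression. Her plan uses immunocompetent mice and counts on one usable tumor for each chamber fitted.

Rejection could leave chambers empty. If so, she should pilot 200 µg intraperitoneal anti-CD8 once at inoculation. This ensures subcutaneous take for one such line, and CD8 cells return by roughly week three, infiltrating window tumors too.

Yet a crowded field doesn't prove normal immunity. Short-lived blockade at implantation makes her combination noncurative in some models; whether anti-CD8 does so three weeks on remains unsettled.

I recommend proceeding, with any depleted cohort accompanied by undepleted mice treated at matching tumor size, and CD103 staining of tumor-specific CD8 cells from both groups' tumors.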